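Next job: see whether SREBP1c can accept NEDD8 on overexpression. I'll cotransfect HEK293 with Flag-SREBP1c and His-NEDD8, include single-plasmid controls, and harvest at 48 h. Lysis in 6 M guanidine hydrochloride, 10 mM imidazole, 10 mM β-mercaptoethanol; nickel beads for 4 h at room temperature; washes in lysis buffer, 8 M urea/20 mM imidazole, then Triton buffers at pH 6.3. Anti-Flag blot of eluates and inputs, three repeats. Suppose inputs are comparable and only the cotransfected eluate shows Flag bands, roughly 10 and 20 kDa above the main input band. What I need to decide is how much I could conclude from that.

Could SREBP1c reach the eluate without being covalently modified, either by sticking to the beads or by holding on to His-NEDD8? A noncovalent complex would have to survive 6 M guanidine with reducing agent and then 8 M urea, which is very unlikely. Direct bead binding would also appear in the Flag-SREBP1c-only eluate, and that lane is blank despite comparable input. Either route would also give a band at the unmodified size, whereas mine run above it. Neither explanation fits.

The shifts are what I'd expect from attachment. Tagged NEDD8 adds roughly 9 to 10 kDa, so the bands fit one and two added units. The upper band could be two modified sites or a short chain, possibly including ubiquitin, and this blot won't distinguish those. Seeing mainly unmodified protein in the input is normal, since usually only a small fraction is conjugated and the beads enrich it. The His-NEDD8-only lane rules out antibody cross-reaction with other captured proteins.

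My question was only whether SREBP1c can accept NEDD8 when both are overexpressed. Which enzymes and lysines are involved, and whether it happens at endogenous levels, are later experiments.

If the pattern holds across the three repeats, I can conclude that SREBP1c is covalently modified by NEDD8 on overexpression in HEK293 cells, with species consistent with one and two attached NEDD8 molecules.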